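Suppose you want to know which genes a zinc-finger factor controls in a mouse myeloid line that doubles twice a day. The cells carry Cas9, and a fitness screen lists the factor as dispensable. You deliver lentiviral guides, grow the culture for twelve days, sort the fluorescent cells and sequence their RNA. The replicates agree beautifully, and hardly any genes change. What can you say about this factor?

Very little, so far. A large response can appear on days 3 to 5 and vanish by about day 7. Your sorted cells include some with working protein, which may outgrow the knockouts, or the knockouts may compensate. The fitness screen excludes neither possibility. So call day twelve inconclusive, and harvest again around day 4 with same-day controls. For an essential gene, try day 2. The evidence for this fading is narrow, and labs disagree, so sample neighbouring days to see whether it happens in your cells.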